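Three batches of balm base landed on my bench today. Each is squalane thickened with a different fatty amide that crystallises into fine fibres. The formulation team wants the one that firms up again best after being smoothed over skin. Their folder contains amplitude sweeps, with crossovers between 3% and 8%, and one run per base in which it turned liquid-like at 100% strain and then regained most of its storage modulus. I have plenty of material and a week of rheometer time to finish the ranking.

Above all, I must measure recovery after strains reaching about 700%. Smoothing a balm into a film goes far beyond 100%, and G″ exceeding G′ only shows flow. Much of the network may survive that, so a base that heals almost completely at 100% could lose most of its stiffness in use.

I will pick a probe strain that is linear for all three, probably 0.05% at 1 Hz, and record G′₀ on fresh material. Next come 3 minutes at 100% and 30 minutes at the probe strain, repeated at 200%, 300% and onward to 700%. Each recovery is 100 × recovered G′ / G′₀, since dividing by the previous step would conceal mounting damage.

That sequence carries shear history, so fresh portions also get three cycles at 100%, at 700%, or wherever recovery halved, with 10 minutes of shear and 50 of rest throughout. I will inspect the edges and recheck low values with roughened plates.

The severe result will count most in my ranking. Evidence for 700% specifically is thin, so it is only my starting ceiling.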